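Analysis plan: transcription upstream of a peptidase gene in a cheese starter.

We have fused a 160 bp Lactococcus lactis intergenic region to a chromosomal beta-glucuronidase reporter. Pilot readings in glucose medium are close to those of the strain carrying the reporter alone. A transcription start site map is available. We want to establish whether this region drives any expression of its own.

The reference will be the same region with its promoters disabled. The reporter-only strain is unsuitable as zero because an insert can lower background, for example by reducing upstream read-through, and so hide its own weak activity. Replication cannot correct this.

We will locate candidate −10 elements on both strands from the start sites. For promoters using the housekeeping sigma-70-type factor, we will change adenine −11 to thymine, preserving length, junctions and regulator sites. If several face the reporter, we will build single mutants and a complete mutant, with only the latter serving as reference.

All strains, including the reporter-only strain, will be assayed together in one host and medium. Activity will be the intact mean minus the complete mutant mean, with standard error √(SE₁² + SE₂²) for independent cultures.

A reproducible decrease on mutation will count as activity, and we will check for loss of the expected transcript in vitro. Otherwise, we will report no activity detected from these elements in this medium. Lacking both mutants and transcript evidence, we will report the question as unresolved.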